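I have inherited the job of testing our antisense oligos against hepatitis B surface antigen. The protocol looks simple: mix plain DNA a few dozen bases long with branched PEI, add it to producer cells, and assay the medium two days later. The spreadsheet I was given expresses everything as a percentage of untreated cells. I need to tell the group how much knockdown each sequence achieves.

My denominator needs changing. Short DNA packaged in branched PEI can roughly halve secreted HBsAg without targeting anything, while viability and HBeAg stay normal. Testing either ingredient separately, or PEI with plasmid, would miss that. I will prepare non-targeting complexes of identical length, strandedness, backbone, dose and PEI-to-DNA ratio, then report 1 − targeting/non-targeting beside the percentages of untreated. The evidence is slim, so I must measure this baseline in our cells. Repeating the pair with another carrier will help show whether the sequence deserves the credit.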